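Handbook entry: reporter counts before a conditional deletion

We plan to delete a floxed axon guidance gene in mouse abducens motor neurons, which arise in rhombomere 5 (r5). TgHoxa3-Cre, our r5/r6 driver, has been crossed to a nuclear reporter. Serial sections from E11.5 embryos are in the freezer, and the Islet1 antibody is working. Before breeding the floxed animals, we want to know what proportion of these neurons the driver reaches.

Use the ordinary single-driver count.

1. Match the neurons' birthplace to the driver's domain. TgHoxa3-Cre recombines r5 and rostral r6 but misses caudal r6, so it can mislead when someone uses unlabeled cells to exclude an r5/r6 origin. That question calls for MafB-Cre, which covers all of r6, with its coverage verified and its labeling compared against TgHoxa3-Cre and Egr2-Cre (r3 and r5). Our neurons come from r5, inside the covered territory, so the existing cross is sufficient.

2. Stain sections spanning the abducens nucleus for Islet1 and the reporter. Both signals are nuclear, which makes their overlap easy to judge.

3. Outline the population using anatomy and Islet1, with the reporter channel hidden. Islet1 also marks other motor neurons, so position matters. Hiding the reporter keeps you from favoring labeled cells.

4. Reveal the reporter and score every Islet1-positive nucleus within the outline. Divide the number of double-positive nuclei by the total number of Islet1-positive nuclei. This gives the recombined fraction of the population we intend to mutate.

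5. Calculate that fraction separately for each embryo, because pooling can conceal an animal with patchy recombination. Since the origin of these cells is established, substantial incomplete labeling points toward mosaic recombination or a detection problem.

6. If labeling is consistently near complete, start the conditional cross with TgHoxa3-Cre. Confirm loss of the gene product in the mutants as usual, because a floxed gene and a reporter can recombine with different efficiencies.

7. Record the figure as recombination efficiency in abducens motor neurons, along with the reporter and genetic background. Naming the population tells later users exactly what was measured.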